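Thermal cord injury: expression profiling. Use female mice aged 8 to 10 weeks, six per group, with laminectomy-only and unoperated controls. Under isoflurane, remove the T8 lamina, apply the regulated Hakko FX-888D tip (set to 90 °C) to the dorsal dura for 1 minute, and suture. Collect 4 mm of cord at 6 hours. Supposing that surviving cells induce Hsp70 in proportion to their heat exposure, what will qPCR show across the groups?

I start with the fact that a soldering station is built to heat metal through a good solder contact, and it regulates a sensor behind the tip. Wet dura will draw heat away, so the contact surface may sit below 90 °C. How far would it have to fall to matter? Hsp70 induction begins at roughly 41 to 43 °C, so the tip would have to lose most of its margin over body temperature. A powered metal tip conducts heat far better than tissue does, and mouse dura and its underlying fluid layer are very thin. An error of several degrees, or even twenty, would change the lesion's size without abolishing the response. A thermocouple reading would be useful for reporting the dose.

I also wonder about the hottest tissue, since qPCR relies on cells having lived to transcribe and on their RNA remaining intact. Cord directly under the tip will probably coagulate and contribute little. However, temperature falls with distance, so there must be a rim of strongly heated, surviving cells. To lose the signal, I would need to kill almost the whole sample or miss that rim. Both seem unlikely with a small tip and a 4 mm segment centred on the contact. Inducible Hsp70 also starts from a low baseline, so even a modest rim should stand out, and six hours is within the period when its mRNA is elevated.

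I therefore expect Hspa1a/Hspa1b mRNA to be clearly highest in the heated group, at a rough estimate tenfold or more above controls. Unoperated cords should be at baseline, and laminectomy-only cords should be near baseline or slightly raised by surgical stress. The comparison with laminectomy-only mice will show the response to the hot tip, averaged over the surviving cells in the segment.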